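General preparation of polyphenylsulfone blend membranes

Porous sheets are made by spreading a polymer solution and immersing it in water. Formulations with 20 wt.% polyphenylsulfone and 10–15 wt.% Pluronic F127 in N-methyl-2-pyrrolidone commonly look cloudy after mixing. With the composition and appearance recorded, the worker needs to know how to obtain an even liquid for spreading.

1. Complete hot dissolution and degassing first. Heat promotes separation, and no hold between 20 and about 200 °C clears these blends.
2. Bring the closed vessel to roughly −16 °C so that the components can remix. No duration is established, so start with overnight and compare small samples.
3. Allow it to recover to ambient temperature unaided, because extra warmth encourages the phases to split again.
4. Spread it as soon as it is transparent and flows evenly, using ambient-temperature equipment. The liquid is metastable, and only slow demixing keeps it usable.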